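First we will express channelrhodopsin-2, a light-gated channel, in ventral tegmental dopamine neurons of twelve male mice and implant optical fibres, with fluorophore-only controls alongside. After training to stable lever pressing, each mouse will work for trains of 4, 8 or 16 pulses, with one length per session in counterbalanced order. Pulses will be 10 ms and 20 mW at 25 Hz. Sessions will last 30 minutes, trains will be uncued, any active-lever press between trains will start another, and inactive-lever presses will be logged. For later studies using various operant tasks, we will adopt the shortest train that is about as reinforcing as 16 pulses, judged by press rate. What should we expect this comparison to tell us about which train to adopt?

At 25 Hz, the three trains last about 0.16, 0.32 and 0.64 seconds. Since any press between trains starts another, a mouse controls how much stimulation it receives. Four quick presses for 4 pulses deliver as many pulses as one press for 16, at little extra effort. An animal maintaining a preferred level of stimulation could therefore press as often, or more often, for a train that is worth less. Similar rates would then look like similar reinforcement.

A ceiling could flatten the comparison further. When every press pays, even a modest reward can sustain responding near the animal's preferred pace, though findings on this flattening vary from lab to lab. Longer trains also occupy more time. With an illustrative half-second pause after each train, a mouse could earn about 91 short trains a minute but only 53 long ones. Counting presses made during the uncued trains might narrow that gap, but would not turn rate into a measure of value. A short train that looks adequate here could fail when a later task requires many presses or imposes a wait, because rewards can no longer be strung together.

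General activation or light delivery could also produce pressing, but the inactive lever and fluorophore controls should expose those effects, and counterbalancing spreads carryover across lengths. Channel desensitization might make later pulses less effective, giving a true plateau. However, dopamine release generally keeps growing with pulse number over this range, even with imperfect spike following, so that is a less likely explanation for equal rates.

The main risk, and a fairly likely one, is that 4 or 8 pulses will match or exceed 16 in press rate while being a weaker reinforcer. This comparison should establish which trains support self-stimulation, but cannot by itself identify an equivalent train for other tasks. Keep 16 pulses unless a shorter train also matches it on a progressive ratio schedule, with a fixed interval after each reward onset that is identical across lengths.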